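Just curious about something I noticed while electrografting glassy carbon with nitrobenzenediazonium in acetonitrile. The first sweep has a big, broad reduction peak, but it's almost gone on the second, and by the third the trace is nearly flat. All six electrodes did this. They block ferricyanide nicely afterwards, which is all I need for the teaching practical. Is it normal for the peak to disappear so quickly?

Yes, that's completely normal, and it's the classic sign of successful grafting. The first sweep generates aryl radicals that bond to the carbon, and the resulting film blocks electron transfer to the diazonium still in solution. The peak usually all but vanishes by the second or third cycle.

With six electrodes behaving alike and blocking ferricyanide, there's nothing to change. Three cycles is plenty.

For the practical, have students record ferricyanide before and after grafting, and make sure they save the first grafting sweep, since they only get one chance at it. The film survives rinsing and sonication, so repolish with alumina between groups. If someone sees no big first peak, they've probably picked up an electrode that is still coated.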